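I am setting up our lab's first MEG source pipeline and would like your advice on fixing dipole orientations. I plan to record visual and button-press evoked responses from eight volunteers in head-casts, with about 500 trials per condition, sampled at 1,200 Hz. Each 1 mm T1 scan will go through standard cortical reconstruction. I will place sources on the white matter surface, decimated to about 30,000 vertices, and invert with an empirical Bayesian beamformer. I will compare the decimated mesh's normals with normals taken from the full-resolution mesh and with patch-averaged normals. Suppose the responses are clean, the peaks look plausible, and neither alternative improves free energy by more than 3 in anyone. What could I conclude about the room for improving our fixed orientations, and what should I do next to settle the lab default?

My first inclination is to read a null result as meaning that the orientations are already about as good as they can be. That requires both a sensitive comparison and alternatives different enough to expose an error.

Could noise or movement hide a gain? Head-casts, 500 trials and clean responses make that less likely, and the sampling rate is ample. Plausible peaks reassure me less, because an inversion can compensate for a wrong orientation by shifting activity to a neighboring vertex. With 30,000 available, it has plenty of choice.

So how different are the candidates? Full-resolution normals remove decimation error but retain segmentation noise. Patch averaging suppresses that noise but blurs real curvature, so its gains and losses could cancel. Above all, all three assume that current flows perpendicular to the white matter boundary. The signal comes mainly from pyramidal dendrites running across the cortical thickness, and in folded cortex their average direction can depart from that normal. The three could tie because they share an error.

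I could therefore conclude only that these two refinements offer no detectable gain. The room for improvement would remain unknown.

Fortunately, standard reconstruction already provides a different estimate: the vector joining each white matter vertex to its corresponding pial vertex. I would compute these link vectors at full resolution, keep those at the retained vertices, and run them as a fourth model. I would hold source positions, data reduction and inversion settings identical, so that free energy differences reflect orientation alone.

I expect link vectors to do better, with only moderate confidence, since they inherit pial segmentation errors and only approximate dendritic direction. I would make them the default if they improve free energy by more than 3 in most volunteers and the group comparison agrees, and otherwise keep the decimated normals.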